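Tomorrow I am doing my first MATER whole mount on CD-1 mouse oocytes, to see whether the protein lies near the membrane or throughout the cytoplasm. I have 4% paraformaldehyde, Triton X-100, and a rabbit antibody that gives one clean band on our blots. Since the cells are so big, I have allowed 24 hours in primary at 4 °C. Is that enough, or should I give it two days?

Use one hour at room temperature, beginning as soon as you have fixed, permeabilized, and washed the cells. Then add secondary for an hour and mount that day, washing between steps. Long incubations after paraformaldehyde can make lattice proteins like MATER appear as a cortical ring around an empty center, giving you the wrong answer. Parking the oocytes in buffer overnight beforehand does the same.

This has not held in every lab, so stain a few spare cells a day late. If their edges become brighter relative to their centers, trust the prompt batch.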